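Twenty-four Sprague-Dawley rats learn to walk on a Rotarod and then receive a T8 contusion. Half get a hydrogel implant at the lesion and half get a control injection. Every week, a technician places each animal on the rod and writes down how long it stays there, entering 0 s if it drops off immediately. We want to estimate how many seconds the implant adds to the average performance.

Each score combines ability with willingness. Suppose a fraction p refuse, independently of ability, and true latencies have mean m and standard deviation s. Scoring refusals as zero gives mean (1 − p)m and variance (1 − p)s² + p(1 − p)m². With half refusing in each group, which can happen despite training, the implant's effect halves.

Recovering m requires identifying attempts. Define these beforehand as forepaw grasping with effort, an unvalidated criterion worth checking on video. Record attempts separately, average only those, including genuine zeros, and leave refusals blank. Because independence may fail, also analyse refusals as zeros.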